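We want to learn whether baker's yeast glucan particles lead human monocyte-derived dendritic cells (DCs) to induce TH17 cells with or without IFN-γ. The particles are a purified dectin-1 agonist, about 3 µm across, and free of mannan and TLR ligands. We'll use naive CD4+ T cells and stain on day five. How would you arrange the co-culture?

Other wall components would ordinarily cloud the interpretation, but your preparation excludes the usual suspects. You still have two processes to align, one cell's activation and another's commitment. If commitment starts first, it can proceed without signals that the stimulus would eventually have supplied.

With curdlan or heat-killed Candida, adding T cells within hours yields mainly IL-17/IFN-γ co-producers, and waiting two days reverses this, probably because TGF-β activation is slow. Your particles use the same receptor, so I suspect that early mixing would make them look misleadingly prone to induce IFN-γ. Their kinetics could differ, though.

Find out by priming matched DCs for 3 h and 48 h before adding T cells 1:1, with unstimulated DCs alongside. Use reporter cells to track active TGF-β across that period and judge whether the wait is sufficient. Give some short-primed wells active TGF-β1 at 20 ng/ml. If waiting and supplementing both reduce the co-producer fraction, report co-production as dependent on priming time, rather than as a fixed property of the particles.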